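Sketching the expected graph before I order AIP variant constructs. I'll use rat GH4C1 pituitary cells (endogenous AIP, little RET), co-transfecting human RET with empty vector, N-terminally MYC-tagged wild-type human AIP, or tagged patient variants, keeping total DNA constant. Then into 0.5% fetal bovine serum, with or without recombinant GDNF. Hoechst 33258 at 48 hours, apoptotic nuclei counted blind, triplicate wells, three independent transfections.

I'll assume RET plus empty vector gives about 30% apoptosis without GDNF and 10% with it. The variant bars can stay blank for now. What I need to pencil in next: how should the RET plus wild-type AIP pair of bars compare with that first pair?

My first pair of bars already assumes that these cells, using their own AIP, can both die through unliganded RET and be rescued by GDNF. So I need to ask what adding the wild-type construct changes.

Extra AIP could increase death if endogenous AIP were limiting, or reduce it if the tagged human protein displaced rat AIP while working poorly. However, the two proteins are highly similar, and a small N-terminal MYC tag leaves the C-terminal chaperone-binding region free. The tag is only an epitope, with none of MYC's own apoptotic activity. AIP overexpression can slow pituitary cell growth, but that needn't mean more apoptotic nuclei at 48 hours, and nothing here suggests that this co-chaperone is in short supply. A shift of a few points seems plausible, but erasing a 20-point rescue does not.

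Next I consider the transfection. Constant DNA keeps reagent toxicity comparable, although an expressed insert could compete with RET production more than empty vector does. RET would have to fall substantially to reshape the graph, which is unlikely at ordinary plasmid doses and would show on a RET and MYC blot.

Finally, there is the handling. Low serum stresses cells, dilute GDNF can stick to plastic, and washes before Hoechst staining can remove loosely attached dying cells. The dye itself arrives too late to alter survival. These effects are already built into my 30% and 10%, and I see no good reason for wild-type AIP to change them.

I would pencil in the wild-type pair at about the same heights as the first: roughly 30% without GDNF and 10% with it. That pair becomes my reference for the variants, remembering that with rat AIP still present, a variant will probably need to interfere with it to move the bars.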